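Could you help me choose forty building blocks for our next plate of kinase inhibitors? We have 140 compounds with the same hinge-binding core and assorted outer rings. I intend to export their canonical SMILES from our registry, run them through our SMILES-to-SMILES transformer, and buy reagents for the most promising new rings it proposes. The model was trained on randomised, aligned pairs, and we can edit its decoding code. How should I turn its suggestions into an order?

Rewrite the inputs before ranking anything, because your order can only reflect the rings the model proposes. Such models seem to preserve a string's beginning and alter the remainder. Registry strings that start in an outer ring may therefore return that same ring on an altered hinge binder.

1. Put the hinge binder first. Locate it by substructure search, repeatedly permute atoms with RenumberAtoms, and export with canonical=False. Use _smilesAtomOutputOrder to select, for each inhibitor, a string that starts in the core and finishes it earliest. This step matters most.
2. For a modest extra benefit, supply the opening core tokens as already decoded. Check that they fix no substituent and close no coupling position.
3. Draw thousands of samples per inhibitor at temperature 1.2.
4. Support for this approach is limited, so pilot it against registry strings. More outputs should retain the core, and each input should recover more of your other Bemis–Murcko scaffolds.
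5. Group valid, core-retaining products by the reagent they require. Choose forty for ring diversity, coupling compatibility and availability.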